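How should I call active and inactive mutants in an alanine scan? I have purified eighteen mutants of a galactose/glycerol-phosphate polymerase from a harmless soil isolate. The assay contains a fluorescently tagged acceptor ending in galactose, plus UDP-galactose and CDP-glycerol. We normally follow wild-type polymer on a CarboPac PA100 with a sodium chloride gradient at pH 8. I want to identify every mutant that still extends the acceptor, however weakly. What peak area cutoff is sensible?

No cutoff will do that reliably, because weak mutants may produce no separate peak. Adding galactose makes a short acceptor elute sooner, and adding glycerol-phosphate delays it. Even five complete repeats can leave it almost where it started, despite the added charge. A flatter gradient may not help. Make your calls by high-percentage PAGE.

1. Validate the gel with short standards, since it may not resolve single repeats. Build them one transfer at a time, alternating mutants that each retain one functional transferase domain and removing enzyme by filtration after each step.
2. Set up 50–250 µM acceptor, 5 mM of each donor and 25–50 nM enzyme, then refine the conditions with a wild-type time course. Resist adding more protein, as these enzymes can initiate chains without acceptor.
3. Run wild-type, enzyme-free, acceptor-free and single-donor reactions alongside.
4. Quench, combine 1:1 with 2 M sucrose, and load on 25% polyacrylamide. Give unreacted acceptor a lane on each gel.
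5. Record fluorescence if you can, then develop with Alcian blue and silver. Staining is known to work but can miss the shortest chains. Fluorescence should help catch them and show which material carries the tag.
6. Call a mutant active if its ladder or smear requires acceptor and is distinct from the acceptor and single-transfer bands. Locate those bands from your controls, as mobility depends on both charge and tag.

The column remains useful for borderline cases. Your acceptor ends in galactose, so supply CDP-glycerol alone and look for a later peak. An acceptor ending in glycerol-phosphate would need UDP-galactose and would shift earlier. Either shift demonstrates one transfer, which falls short of polymerization. You can also leave the reaction overnight with a hundredfold excess of donors and look for strongly retained polymer.

Never list a mutant as inactive just because its peak stayed put with both donors present.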